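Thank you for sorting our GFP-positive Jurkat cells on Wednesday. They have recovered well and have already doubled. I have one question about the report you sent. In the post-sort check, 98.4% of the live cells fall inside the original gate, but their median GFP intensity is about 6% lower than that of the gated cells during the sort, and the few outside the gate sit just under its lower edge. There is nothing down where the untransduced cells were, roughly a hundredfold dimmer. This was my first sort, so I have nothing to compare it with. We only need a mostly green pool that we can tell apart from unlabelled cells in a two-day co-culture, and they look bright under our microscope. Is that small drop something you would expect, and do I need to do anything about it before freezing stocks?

Yes, that small drop is expected, and you don't need to do anything about it. A purity of 98.4% is a very good result.

Sorted cells often read a few percent dimmer on reanalysis, owing to slight bleaching, the change of buffer or ordinary measurement variation. Cells that were just inside the gate can therefore land just below it the second time. Contaminating untransduced cells would appear a hundredfold dimmer, where you see none, so your pool will be easy to distinguish in co-culture.

Go ahead and freeze while they are in log growth, at about 5 million cells per vial in your usual medium with 10% DMSO. When you thaw for the experiment, run them beside unlabelled cells to confirm expression and set your gate.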